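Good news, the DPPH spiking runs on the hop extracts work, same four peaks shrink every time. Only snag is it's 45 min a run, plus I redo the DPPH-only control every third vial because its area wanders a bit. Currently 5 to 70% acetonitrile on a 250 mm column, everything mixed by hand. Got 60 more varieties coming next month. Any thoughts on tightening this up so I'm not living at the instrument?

I'd shorten the method and let the autosampler do the mixing. A 100 mm column with the same diameter and similar chemistry, packed with 2.7 µm core-shell particles, should get you to about 18 minutes. Keep the flow if pressure allows, and scale the gradient times and injection volume to 40%. If you're keeping the long column, steepen the gradient wherever your four peaks aren't eluting. Either way, finish with a brief 95% acetonitrile wash to clear the bitter acids, then re-equilibrate.

Program the autosampler to add DPPH to the next vial during the current run, so every sample reacts for the same time. If it can't, find when the four peaks stop shrinking and premix batches for at least that long.

The wandering control is probably DPPH decay or evaporation. Make stock daily and use tightly capped amber vials in a cooled tray. Since your readout is each hop peak against its unspiked partner, a control every ten vials should do, provided DPPH stays in excess. Your water-rich start may contribute too, as it can consume radical during the run. If you also want inhibition from the DPPH peak, inject DPPH alone at increasing concentrations on the final method and work where the ratio of radical (517 nm) to reduced form (330 nm) has levelled off, possibly above 2 mM.

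Sixty spiked and unspiked pairs then take about 40 hours including controls, or three overnight sequences. First rerun two or three familiar extracts to confirm that resolution and depletion hold. If you only need to rank the varieties, screen all 60 on a plate and save HPLC for the interesting ones.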